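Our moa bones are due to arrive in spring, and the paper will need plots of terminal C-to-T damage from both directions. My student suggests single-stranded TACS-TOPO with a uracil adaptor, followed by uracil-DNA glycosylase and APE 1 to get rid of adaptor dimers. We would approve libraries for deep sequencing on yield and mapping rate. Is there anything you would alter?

Use a first adaptor carrying dSpacer, a stable residue that has no base, where the uracil would sit, and skip both enzymes. This retains C-to-T at either end, with much the same yield and mapping rate.

Your student's version removes the 3′ damage signal from TACS-TOPO libraries of ancient DNA. The 5′ signal stays and both of your approval measures look healthy, so you would pass libraries missing half your evidence.

The price of switching is weaker dimer suppression when DNA is very scarce. Accept that, and add a gel to your approval step.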